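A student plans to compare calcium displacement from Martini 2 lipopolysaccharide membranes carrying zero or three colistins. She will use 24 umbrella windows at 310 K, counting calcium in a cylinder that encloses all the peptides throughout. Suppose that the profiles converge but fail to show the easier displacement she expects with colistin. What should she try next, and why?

Model answer: One might suspect that the peptides lie outside the sampled patch, but the cylinder always encloses them. More important is that the coordinate fixes a composition while leaving the physical state unspecified. Two systems of matching composition can lie on opposite sides of a transition, and the arrested one will look converged because it hardly moves.

Here, withdrawing calcium can freeze the headgroup sugars, ions and water, and in Martini 2 colistin lowers the depletion needed. Her peptide profile may thus be steepened by freezing, hiding or reversing any easing of displacement. She could abandon a correct hypothesis.

She should next test every existing window for freezing. Over the final microsecond of each, she should average separate lateral density maps of calcium, core sugars and headgroup water. Mobile beads blur, whereas frozen ones leave spots. She should then plot the mean root mean square fluctuation of lipid A phosphates against calcium density, taking the unbiased, peptide-free membrane as baseline. A drop accompanied by sharper maps marks each onset. Only the range where both membranes remain mobile should be interpreted, and because that restriction is an unvalidated precaution, she should check the direction atomistically.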